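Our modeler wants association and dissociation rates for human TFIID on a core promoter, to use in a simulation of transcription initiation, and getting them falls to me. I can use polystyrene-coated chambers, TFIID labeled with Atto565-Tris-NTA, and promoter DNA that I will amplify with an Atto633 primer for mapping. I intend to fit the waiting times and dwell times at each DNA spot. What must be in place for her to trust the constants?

A quick fit would treat every arrival at a DNA spot as promoter binding, and could hand her constants that partly describe sticking to a dye. Atto633 appears to attract TFIID carrying this label. Any such events would shorten my waiting times and mix their own durations into my dwell times, and her simulation would inherit both errors.

Off-spot background won't rescue the fit, because the dye is only on the spots. I can't assume that a dwell-time cutoff would help either, as I have no established duration for the false events.

That means dealing with it before I collect data. I'll order the Atto633 primer with an NdeI site that occurs nowhere else in the fragment, placed to release about ten nucleotides, and put the anchor on the other primer. In each chamber I'll save the DNA coordinates, digest, and wash before any TFIID goes in.

Then I'll extract traces at those coordinates, account for surface background, and fit. She will get her rate constants from the cut DNA.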